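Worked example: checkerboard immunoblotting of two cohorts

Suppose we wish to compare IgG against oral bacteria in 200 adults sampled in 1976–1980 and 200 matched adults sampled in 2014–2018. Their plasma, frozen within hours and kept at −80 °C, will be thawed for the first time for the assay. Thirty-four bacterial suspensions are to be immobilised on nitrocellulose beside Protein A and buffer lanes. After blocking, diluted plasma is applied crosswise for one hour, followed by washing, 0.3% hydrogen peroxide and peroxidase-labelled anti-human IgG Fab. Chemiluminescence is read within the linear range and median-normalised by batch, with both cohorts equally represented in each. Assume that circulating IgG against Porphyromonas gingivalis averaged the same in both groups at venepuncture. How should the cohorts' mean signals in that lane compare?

The signal in the P. gingivalis lane depends on how much IgG binds the immobilised bacteria and is then recognised by the labelled Fab. Within the linear range, equal average antibody levels should give equal average signals, provided that storage and processing treat the cohorts alike.

The conspicuous difference is that one set of plasma has spent roughly 38 years longer in the freezer. Could its IgG have decayed enough to make the earlier cohort look less reactive? That would require an appreciable fraction of the molecules to lose their ability to bind antigen or be detected. IgG is a robust protein, however, and at −80 °C the plasma is solid, with proteolysis and chemical degradation slowed to negligible rates even over decades. The usual threats to archived antibody are prolonged warmth and repeated freezing and thawing. These samples were frozen within hours, kept cold and will be thawed only once. Any remaining loss should be slight beside the variation between people, whose antibody levels against an oral bacterium commonly differ severalfold or more. Storage age therefore gives no reason to predict a weaker signal.

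The assay itself also treats the groups evenly. Both receive the same antigen, incubation and detection reagent, and the peroxide step suppresses endogenous peroxidase activity in both. Because each batch contains equal numbers from the two cohorts, differences between membranes or exposures fall on both alike, and median normalisation rescales them together. The buffer lane shows the background, while Protein A confirms that IgG was applied and detected.

The two cohorts should therefore give essentially the same mean signal in the P. gingivalis lane, with a ratio close to 1 and only ordinary sampling and assay variation between them.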